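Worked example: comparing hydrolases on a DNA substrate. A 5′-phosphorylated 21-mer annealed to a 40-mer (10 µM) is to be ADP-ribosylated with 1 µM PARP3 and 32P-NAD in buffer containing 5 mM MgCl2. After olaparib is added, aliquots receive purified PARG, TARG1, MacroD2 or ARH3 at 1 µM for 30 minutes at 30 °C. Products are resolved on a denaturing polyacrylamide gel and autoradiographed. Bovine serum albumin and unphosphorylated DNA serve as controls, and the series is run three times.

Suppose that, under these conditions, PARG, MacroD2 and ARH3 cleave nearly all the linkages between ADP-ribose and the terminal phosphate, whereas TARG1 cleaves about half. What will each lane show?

Let's follow the label. The 32P sits in the ADP-ribose that PARP3 transfers to the terminal phosphate, so we see the 21-mer only while it carries that group. Cleavage leaves unlabelled, invisible DNA and releases labelled ADP-ribose. We are therefore comparing band intensity with the albumin lane.

What else differs between those aliquots? Each hydrolase preparation could bring a nuclease, and the magnesium would support it. Albumin would not control for that. But to mimic removal, a contaminant would have to destroy much of a roughly 10 µM substrate within 30 minutes, which is a lot for a trace impurity in purified protein. We would also generally expect shorter labelled fragments. With the linkages being cleaved as stated, nuclease adds little to the prediction.

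We might also ask whether residual PARP3 activity cancels between lanes, since hydrolysis regenerates its substrate. Relabelling would have to rival hydrolysis to refill the bands, and olaparib in ordinary excess over PARP3 should keep it well below that.

So we expect a strong band of ADP-ribosylated 21-mer with albumin, little or none with PARG, MacroD2 or ARH3, and a band at the same position with about half the intensity with TARG1. Unphosphorylated DNA should give no corresponding band. No radioactive band will appear for the restored 21-mer. Released ADP-ribose will run with the small labelled species, such as leftover NAD, if retained on the gel, while any automodified PARP3 will stay near the wells.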